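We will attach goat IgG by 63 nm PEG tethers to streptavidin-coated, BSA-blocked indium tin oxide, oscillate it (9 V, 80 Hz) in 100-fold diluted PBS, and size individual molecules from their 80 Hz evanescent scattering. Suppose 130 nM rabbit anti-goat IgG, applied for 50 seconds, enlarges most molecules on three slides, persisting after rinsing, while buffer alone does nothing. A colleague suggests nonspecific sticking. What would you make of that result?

Your colleague's suggestion deserves a look, because buffer alone contains no protein to stick, and 100-fold diluted PBS screens charges weakly. But consider where the sticking would have to occur. Antibody adsorbed to the BSA or the oxide barely moves, so it contributes little at 80 Hz. A tethered molecule that became stuck to the surface would lose signal. To mimic your result, rabbit IgG would have to attach to most of the individual tethered molecules within 50 seconds and stay through rinsing. That requires a fairly tight interaction at 130 nM, which is unlikely for unrelated IgG or protein-resistant PEG.

Specific binding fits those numbers comfortably. With a typical association rate of roughly 10⁵ to 10⁶ per molar per second, about half to nearly all targets would be occupied in that time, and slow dissociation explains the persistence.

Binding also changes charge, which could change oscillation amplitude and imitate growth. That matters little if the tether is driven to its extension limit, as this kind of sizing intends, and an amplitude plateau near 9 V would confirm it. The change would in any case still report binding to the tethered molecule.

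I would read the result as specific binding of anti-goat antibody to the goat IgG. One added antibody doubles the mass, giving roughly a quarter more equivalent diameter, and several may bind. Non-immune rabbit IgG at 130 nM would answer your colleague directly, and I expect it to leave the sizes essentially unchanged.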